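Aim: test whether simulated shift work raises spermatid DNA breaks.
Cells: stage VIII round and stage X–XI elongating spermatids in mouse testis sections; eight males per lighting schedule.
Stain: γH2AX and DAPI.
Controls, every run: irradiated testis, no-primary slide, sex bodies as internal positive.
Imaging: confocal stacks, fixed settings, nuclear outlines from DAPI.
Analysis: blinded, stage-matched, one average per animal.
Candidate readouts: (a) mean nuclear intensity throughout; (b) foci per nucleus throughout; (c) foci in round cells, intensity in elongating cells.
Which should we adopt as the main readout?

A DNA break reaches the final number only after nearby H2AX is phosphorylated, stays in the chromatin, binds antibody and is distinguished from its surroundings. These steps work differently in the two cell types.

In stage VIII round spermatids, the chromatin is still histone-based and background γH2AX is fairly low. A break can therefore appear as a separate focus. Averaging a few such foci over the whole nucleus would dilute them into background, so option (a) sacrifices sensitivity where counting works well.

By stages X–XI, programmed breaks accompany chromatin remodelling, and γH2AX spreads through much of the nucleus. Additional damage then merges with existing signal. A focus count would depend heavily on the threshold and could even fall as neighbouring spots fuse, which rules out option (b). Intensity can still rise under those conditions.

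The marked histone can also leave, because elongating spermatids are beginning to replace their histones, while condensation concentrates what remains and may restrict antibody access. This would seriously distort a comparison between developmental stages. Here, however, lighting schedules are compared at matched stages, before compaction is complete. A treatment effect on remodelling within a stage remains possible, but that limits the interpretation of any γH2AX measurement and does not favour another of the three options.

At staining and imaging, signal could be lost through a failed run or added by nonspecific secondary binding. The listed controls address those two faults, but would they reveal the primary antibody binding something else? They would not, since omitting it removes true and false signal together, and positive tissue shows only that it recognises its target.

The design offers no way to predict such binding. From experimental findings alone, there is a suspicion that anti-γH2AX can label the developing acrosome, giving a spot in stage VIII cells and staining along heads at stages X–XI. The evidence is thin, and some laboratories see no such signal in round spermatids. If it occurs here, a DAPI outline could include it, because the acrosome lies tightly against the nucleus.

Adopt option (c), comparing schedules within each cell type, but first co-stain normal testis with peanut agglutinin to mark the acrosome. About 5 µg/mL in a well-separated channel is an empirical starting point. Inspect single planes and orthogonal views at each scored stage. Where γH2AX follows the acrosome, exclude that region plus a margin for optical blur, and elsewhere score the whole DAPI outline.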